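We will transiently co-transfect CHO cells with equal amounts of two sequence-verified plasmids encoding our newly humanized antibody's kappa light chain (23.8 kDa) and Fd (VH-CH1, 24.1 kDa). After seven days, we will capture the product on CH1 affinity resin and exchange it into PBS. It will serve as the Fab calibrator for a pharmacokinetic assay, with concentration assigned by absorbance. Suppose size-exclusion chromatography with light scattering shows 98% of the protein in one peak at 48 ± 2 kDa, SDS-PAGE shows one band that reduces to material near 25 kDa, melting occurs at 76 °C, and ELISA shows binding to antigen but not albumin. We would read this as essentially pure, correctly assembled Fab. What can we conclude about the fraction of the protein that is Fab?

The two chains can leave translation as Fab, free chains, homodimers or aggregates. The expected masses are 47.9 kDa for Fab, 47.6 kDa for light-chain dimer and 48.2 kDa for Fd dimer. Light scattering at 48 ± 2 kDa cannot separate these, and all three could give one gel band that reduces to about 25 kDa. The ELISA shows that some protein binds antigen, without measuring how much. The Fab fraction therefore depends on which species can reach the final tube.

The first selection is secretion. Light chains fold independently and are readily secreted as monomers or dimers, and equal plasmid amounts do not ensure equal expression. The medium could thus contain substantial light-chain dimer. Unpaired Fd, by contrast, is usually held back by the chaperone BiP, although nothing stated shows that this particular sequence is.

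The second selection is capture, which discards light-chain species but accepts anything with a recognizable CH1. What matters, then, is whether an Fd dimer can ever get out of the cell in quantity, because no later step would remove it. That cannot be worked out from these data. Experimental evidence, though limited, indicates that certain humanized heavy chains do escape as disulfide-linked homodimers despite co-transfected light chain, sometimes as a large part of the product. These dimers are well folded and about as heat-stable as Fab. The behaviour depends on sequence, so this antibody may or may not be affected.

Pure Fab and a heavily contaminated preparation could therefore both give every result listed. The 98% describes protein of two-chain size, and the ELISA supports only the presence of some Fab.

I would report the Fab fraction as unknown and hold off using absorbance as the Fab concentration. An intact mass spectrum of an unreduced aliquot would reveal any 48.2 kDa homodimer beside the 47.9 kDa heterodimer. Should both be present, the batch needs repurifying on a light-chain resin before it serves as a calibrator.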